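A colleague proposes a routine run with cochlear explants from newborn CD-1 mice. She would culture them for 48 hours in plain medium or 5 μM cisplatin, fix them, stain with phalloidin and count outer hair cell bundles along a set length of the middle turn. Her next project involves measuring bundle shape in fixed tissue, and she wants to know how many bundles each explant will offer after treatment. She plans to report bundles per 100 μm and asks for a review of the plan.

The plan is sound, and phalloidin alone will answer her question.

Bundle counts do cause trouble in this preparation when they stand in for intact cells. In newborn CD-1 cochlear explants, 48 hours of 5 μM cisplatin leaves somewhat fewer than one in ten outer hair cells with a surface bundle and no detectable cell body. Anyone claiming a small gain in survival, or complete protection by a drug, should therefore label the bodies too and count cells that have both parts.

Her quantity, however, is the number of bundles that remain. A bundle with nothing visible beneath it is still a bundle, and it belongs in her total whatever has become of the body. She makes no inference from bundles to living cells, so that error has no way into her result. Dropping such bundles would actually make her count too low.

She should carry out the run as follows.

1. Culture the treated and untreated explants side by side for the 48 hours.
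2. Fix and permeabilize them all in the same way.
3. Stain with TRITC phalloidin at 1:1000, or Texas red X phalloidin at 1:200, then wash and mount.
4. Image the same part of the middle turn in each explant. Matching the position matters most here, because damage can vary along the cochlea.
5. Count the bundles in all three outer rows over a fixed length, using one definition of a countable bundle for both groups.
6. Divide each count by the length in micrometers and multiply by 100. Average the fields within each explant, then summarize the explants in each group.

The figure should be labeled as outer hair cell bundles per 100 μm, just as she intends. She needs no body stain or pilot experiment and should go ahead as proposed.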